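Dear student,

An antibody counts only the sites it can reach. The immune receptor Siglec-1, for example, grips sugars on its own cell, and this hides it from one commonly used antibody. Strip off the sugars and staining rises as though the cell had made more receptor, while another antibody reports little change. Two stains can thus disagree over access alone.

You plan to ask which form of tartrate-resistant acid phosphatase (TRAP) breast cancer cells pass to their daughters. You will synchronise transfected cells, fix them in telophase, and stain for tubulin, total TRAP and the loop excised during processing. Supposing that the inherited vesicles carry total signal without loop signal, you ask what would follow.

Your inference also rests on disagreement between stains, which a covered site can create. The loop antibody corresponds to the sugar-sensitive one, and any precursor it misses would inflate the apparent inheritance of cleaved enzyme. Unfortunately, we know of no coating to strip from TRAP, where masking is only inferred.

What we do know is that such vesicles also occur in cells with no detectable cleaved TRAP. Please find a line, perhaps your mock transfectants, showing precursor alone on a reducing blot. Synchronise, stain and image it alongside yours in three independent cultures. If it lacks the mismatch, seek confirmation with an antibody against the cleaved end. If it shares the mismatch, write that the inherited isoform is undetermined.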